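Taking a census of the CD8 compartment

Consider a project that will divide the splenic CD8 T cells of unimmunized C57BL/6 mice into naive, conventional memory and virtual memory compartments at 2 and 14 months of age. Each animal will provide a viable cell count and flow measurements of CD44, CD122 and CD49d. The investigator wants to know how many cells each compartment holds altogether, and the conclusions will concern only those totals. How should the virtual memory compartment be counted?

Use the standard CD44hi CD122hi CD49dlo gate without subdividing it. The gate does include Ly49+ cells, which age differently from the rest and can mislead anyone attributing a trend to one cell type. Such claims call for comparing results with and without those cells, especially as laboratories differ in what they find. This census, however, asks only for the size of the entire pool, to which both fractions belong. Multiply the gate's share of live splenocytes by each spleen's viable count, and compare the totals between ages.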